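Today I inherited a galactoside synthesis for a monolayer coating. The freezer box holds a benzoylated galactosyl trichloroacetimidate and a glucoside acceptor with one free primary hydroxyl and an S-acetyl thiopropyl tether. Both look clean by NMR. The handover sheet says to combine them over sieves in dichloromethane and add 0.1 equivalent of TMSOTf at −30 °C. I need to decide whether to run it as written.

Mixing both partners before adding promoter is standard, but it can fail when a thioglycoside's promoter also meets a thioester, probably by attacking its sulfur. That would call for activating the donor separately. My donor, though, is an imidate, and catalytic TMSOTf activates it without any thiophile. The tether therefore faces no such threat. I will follow the sheet, keep everything dry, monitor by TLC and quench with triethylamine. After purification, I will confirm the product by mass and NMR as usual.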